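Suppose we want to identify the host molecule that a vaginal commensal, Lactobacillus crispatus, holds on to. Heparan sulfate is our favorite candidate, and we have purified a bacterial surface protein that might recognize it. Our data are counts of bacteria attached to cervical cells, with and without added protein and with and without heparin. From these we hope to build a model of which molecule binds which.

Before modeling any receptor, obtain a version of the protein that binds cervical cells and does not bind bacteria. The complete protein may settle back onto the lactobacilli and couple them to the cells, which can multiply adhesion ten times or more. A heparin effect in those wells might then describe only a connection that you created.

So test the tagged protein on each partner by flow cytometry, including antibody-only samples. If both stain, use a structure prediction to isolate the ligand-binding domain, and retest until only the host cells stain.

Next, incubate bacteria and cells for an hour with that domain, the complete protein or an unrelated protein, in parallel. Start at 0.1–10 µg/ml and make sure the domain reaches saturation. Express bacteria per cell as a ratio to the unrelated control. A ratio below one with the domain means that it occupies sites the bacteria use. A ratio above one with the complete protein cannot establish that alone.

Only now interpret the heparin. If heparan sulfate is the receptor, heparin should reduce both native adhesion and any enhancement. Related adhesins might share that receptor, so confirm genetically where possible.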